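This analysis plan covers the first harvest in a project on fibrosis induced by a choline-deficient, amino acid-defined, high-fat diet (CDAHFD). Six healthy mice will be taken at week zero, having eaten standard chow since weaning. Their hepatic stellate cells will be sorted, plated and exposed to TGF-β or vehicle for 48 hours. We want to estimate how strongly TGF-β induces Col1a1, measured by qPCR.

**Isolation.** After a couple of months on CDAHFD, livers can contaminate their own cell preparations, probably with bacteria from the gut, and buffers then need antibiotics from digestion onward. The week-zero animals have never eaten that diet. We will therefore follow the ordinary aseptic protocol, with filtered, antibiotic-free buffers, normal enzyme concentrations and our usual culture medium.

**Gating.** We will collect quiescent stellate cells by their blue autofluorescence under 405 nm excitation. The enlarged, green-fluorescent population associated with the diet is not expected, so a single collection gate is appropriate. Viable cells will be counted manually and seeded at equal density, with one spare well stained for desmin. Cultures will receive routine microscopic checks.

**Estimation.** The mouse is the experimental unit. We will average technical replicates and calculate ΔCt as Col1a1 Ct minus reference gene Ct. For each mouse, ΔΔCt is the treated ΔCt minus the vehicle ΔCt. We will calculate the mean ΔΔCt and its 95% confidence interval, then convert both to fold change using 2^(−ΔΔCt).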